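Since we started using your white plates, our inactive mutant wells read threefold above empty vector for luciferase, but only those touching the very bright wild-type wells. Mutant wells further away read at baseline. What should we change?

This looks like optical crosstalk, since white plates let a little light through to neighbouring wells. Leave one or two empty wells around the wild-type samples, and group the mutant with empty vector further away.

To confirm, surround one bright well with wells containing only buffer and reagent. If they read high, remove the bright liquid and reread. Crosstalk disappears, whereas signal from splashing or carryover persists and calls for fresh tips and gentler shaking.

Use solid white plates rather than clear bottoms, check the reader's plate definition and read height, and use its aperture or crosstalk correction if available. Lowering the gain won't change the proportion leaking.

If spacing isn't enough, switch to black plates, which cut crosstalk but give roughly tenfold less signal. Repeat the affected mutant measurements.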